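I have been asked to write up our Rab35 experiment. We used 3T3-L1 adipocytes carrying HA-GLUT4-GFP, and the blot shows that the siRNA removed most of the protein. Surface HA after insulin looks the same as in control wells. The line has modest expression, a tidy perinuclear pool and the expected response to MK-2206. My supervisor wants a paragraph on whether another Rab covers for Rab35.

First I must repeat this knockdown in parental cells and stain their own surface GLUT4. A tagged copy can pass all our checks yet barely register depletion that disturbs the native protein, so redundancy is a premature explanation. I will also put about ten established regulators through both lines, check depletion, and plot reporter against parental responses, each relative to non-targeting siRNA. I want a slope near one and only replicate scatter. If endogenous transferrin receptor agrees between lines while GLUT4 stays flat, I will blame the reporter. For now, I can write only that the reporter was unaffected.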